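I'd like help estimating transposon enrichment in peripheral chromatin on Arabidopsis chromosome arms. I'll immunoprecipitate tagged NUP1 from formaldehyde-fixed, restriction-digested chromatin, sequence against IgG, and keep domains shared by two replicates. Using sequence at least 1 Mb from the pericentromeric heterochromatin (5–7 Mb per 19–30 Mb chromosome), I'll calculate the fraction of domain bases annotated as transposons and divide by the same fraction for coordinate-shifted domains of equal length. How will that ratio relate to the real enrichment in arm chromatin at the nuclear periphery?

The ratio depends on whether your shifted domains differ from the real ones in anything besides peripheral position. The largest potential difference is pericentromeric sequence, which makes up roughly a quarter of each chromosome and is several times richer in transposons than the arms. Shifted domains landing there could roughly double your denominator and hide an enrichment. However, you are restricting the calculation to arm sequence, so those bases enter neither fraction. The extra 1 Mb also removes the steepest part of the flanking transposon gradient, making spillover from peripheral chromocentres an unlikely explanation for the result.

A second difference is that real domains must be detected by digestion and sequencing, whereas shifted ones can fall anywhere in the arms. Poor mapping or recovery of transposons would lower only the numerator. IgG shares the restriction-site and mapping biases, though it cannot restore unreadable sequence. To change the conclusion, a substantial share of arm transposon bases would have to be missed. Many Arabidopsis arm elements are short or diverged enough to map, and broad domains bridge small gaps, so I would expect only a modest loss.

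Your ratio should therefore come close to the real transposon enrichment of NUP1-associated peripheral chromatin, perhaps slightly on the low side. Apply the same mask after shifting and divide by the bases actually retained. Report the result as enrichment over the arm average, which includes the peripheral domains themselves.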